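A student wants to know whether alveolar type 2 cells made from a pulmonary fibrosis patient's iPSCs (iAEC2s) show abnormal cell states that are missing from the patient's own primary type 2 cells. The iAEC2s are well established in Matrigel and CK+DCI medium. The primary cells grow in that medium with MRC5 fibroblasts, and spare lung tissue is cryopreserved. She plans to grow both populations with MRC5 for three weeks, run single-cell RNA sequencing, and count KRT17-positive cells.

**1. Would extra KRT17-positive iAEC2s reveal a disease phenotype?**

Not in this design. Within a week, MRC5 can itself lower SFTPC in iAEC2s and turn a subset KRT17-positive and KRT5-negative. Longer culture raises KRT17 further. She could create the very state she is counting.

**2. How should she grow the cells?**

She should keep iAEC2s feeder-free and stagger plating to match confluence. At 21 days before capture, she seeds 5,000 unpassaged primary cells with 50,000 fibroblasts per insert. At seven days before capture, she plates iAEC2s alone in Matrigel at 400 cells/µL. Both receive CK+DCI every other day. She captures them together with uncultured type 2 cells from the stored tissue, sorting live cells, selecting EPCAM-positive cells from cocultures, and avoiding any SFTPC reporter gate.

**3. What remains uncertain?**

Feeders and duration still differ, so cell origin cannot be assumed to explain every difference. Evidence for the fibroblast effect is also limited to one iPSC line, feeder line and medium. She can check hers by measuring SFTPC and KRT17 after a week with and without MRC5.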